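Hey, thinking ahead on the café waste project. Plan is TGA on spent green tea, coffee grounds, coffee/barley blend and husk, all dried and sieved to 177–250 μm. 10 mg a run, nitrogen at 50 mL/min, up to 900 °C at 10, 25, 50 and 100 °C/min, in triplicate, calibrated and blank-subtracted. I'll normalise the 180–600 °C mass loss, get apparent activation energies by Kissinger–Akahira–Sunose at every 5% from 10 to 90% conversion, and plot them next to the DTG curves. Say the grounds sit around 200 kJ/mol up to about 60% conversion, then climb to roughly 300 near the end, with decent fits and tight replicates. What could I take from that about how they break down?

The climb runs into the tail of the DTG curve, where a small conversion error means a large temperature error. Your fixed window also forces every run to finish at 600 °C, which can squeeze the curves together and inflate Ea, even with tight replicates. Roughly, a 1% conversion offset moves the temperature by 2 °C where mass loss is brisk, but by up to 10 °C in the tail, against a 30–50 °C spread across your heating rates. That makes the 85–90% values soft, but is unlikely to explain a rise already clear at 70–80%.

I'd read it as multistep breakdown. The plateau fits overlapping decomposition of hemicellulose, mostly mannans in coffee, and cellulose. The climb fits a handover to more resistant lignin-like and protein-derived material and early charring, with oils contributing around 400 °C. If it starts as the main DTG peak gives way to a shoulder, that supports the reading. Report both numbers as apparent energies for a changing mixture, since neither identifies a particular reaction.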